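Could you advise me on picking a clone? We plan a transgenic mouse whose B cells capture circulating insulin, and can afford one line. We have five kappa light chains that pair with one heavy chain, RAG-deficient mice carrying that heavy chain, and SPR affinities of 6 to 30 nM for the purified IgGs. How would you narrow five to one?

All your binding information comes from a stand-in for the molecule that will do the work. Stand-ins often separate good from hopeless, but small differences may not survive a change of construction and surroundings. Here purified IgG represents a membrane receptor, and close anti-insulin clones can swap places between those formats. The evidence is limited and the cause unknown, but you could spend your only line on an inferior receptor.

Since SPR can misrank receptors even at equal surface levels, choose on B cells. Transduce each light chain, plus a nonbinding control, into IL-7-cultured marrow from your mice. Gate on matched surface immunoglobulin using a Fab. Titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to saturation, and time its loss in excess unlabeled insulin. Take the clone with the best occupancy near physiological concentration, backed by a long half-life.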